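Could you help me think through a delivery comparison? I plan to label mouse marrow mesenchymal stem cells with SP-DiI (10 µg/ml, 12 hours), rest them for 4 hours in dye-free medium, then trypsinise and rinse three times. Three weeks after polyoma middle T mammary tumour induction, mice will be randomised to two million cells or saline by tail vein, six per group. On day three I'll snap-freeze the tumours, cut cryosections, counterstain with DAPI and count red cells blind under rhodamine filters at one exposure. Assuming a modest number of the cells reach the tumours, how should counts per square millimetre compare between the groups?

Let's start with what makes a red cell in each group. In the saline mice we have only endogenous fluorescence, from pigment-laden macrophages, blood and necrotic debris. In the injected mice we have that background plus dye. SP-DiI is bright and well retained over three days, and cryosectioning avoids the solvents that would extract it, so arriving cells should be visible.

Could the background pass for homing? We have randomised mice with the same tumours, imaged at the same exposure, so it should contribute about equally to both counts. For that cancellation to fail, the infusion would have to increase necrosis or pigmented macrophages enough within three days to rival the labelled cells. Stem cells can influence inflammation, but a modest number is unlikely to do that much so quickly. Autofluorescence also tends to show in the green channel, which gives us an easy check on doubtful cells.

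What saline cannot cancel is dye that ends up in host cells. The rest period, trypsinisation and rinses should leave little free dye, but many infused cells will lodge and die in the lungs, and phagocytes can pick up their membranes there or in the tumour. Transfer within the tumour could appreciably inflate the count, although it still requires labelled material to have arrived. Either route adds red cells to the injected group, so it affects how literally we take the number without reversing the comparison.

We should therefore expect more red cells per square millimetre in the stem cell group, probably scattered unevenly through stroma and around vessels, against a low but possibly nonzero saline count. The excess is a reasonable measure of label delivered to the tumour. If we want to quote it as a number of intact stem cells, an F4/80 co-stain without detergent would show how much belongs to macrophages.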